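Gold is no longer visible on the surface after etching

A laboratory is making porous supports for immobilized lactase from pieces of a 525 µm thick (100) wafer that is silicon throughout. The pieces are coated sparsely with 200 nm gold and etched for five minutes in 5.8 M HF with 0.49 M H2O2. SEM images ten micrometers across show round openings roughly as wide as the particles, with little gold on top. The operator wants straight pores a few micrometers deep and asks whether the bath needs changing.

A quick verdict that this bath holds too much peroxide would discard a reasonable recipe and slow the etch needlessly. That concern belongs to silicon about 12–18 nm thick on buried oxide. There, large gold particles can run sideways and cut long, narrow slits even in HF-rich mixtures, probably because they cannot descend through the oxide. Such films need peroxide near 20 mM with concentrated HF.

This wafer is silicon all the way through, so the particles have no oxide floor to meet. Round mouths with little surface gold are what normal sinking produces. Proceed with ordinary bulk practice.

1. Calculate the molar ratio ρ = [HF]/([HF] + [H2O2]). Here it is 5.8/(5.8 + 0.49), or about 0.92, which satisfies the usual guideline of more than 0.7 for straight pores. Keep this composition.
2. Cleave a rinsed, dried piece and view its cross section by SEM. Look for channels running down from the surface with gold at their tips. Backscattered electrons make the gold easier to find.
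3. Measure depth and direction in several places. The ratio is only a guide, and a top view cannot establish straightness.
4. If the depth is wrong, adjust the time. For a first estimate, multiply the present time by the desired depth divided by the measured depth. Confirm it on another piece, because the rate may vary during etching.
5. Etch the remaining pieces in fresh solution at the same temperature and gold coverage. HF can cause fatal poisoning through the skin, so use a suitable hood, compatible plastic vessels and full protective equipment, with calcium gluconate and an emergency plan ready.
6. Rinse thoroughly, collect the liquids as HF waste, and inspect one finished piece.

Accept the supports if the cross section shows suitably straight pores of the required depth.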